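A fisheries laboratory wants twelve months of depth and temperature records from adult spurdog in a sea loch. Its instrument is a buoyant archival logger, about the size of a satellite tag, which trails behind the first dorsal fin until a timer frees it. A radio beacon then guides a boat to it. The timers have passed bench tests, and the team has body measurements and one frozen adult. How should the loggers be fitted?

Start from what produces a complete record: the logger must stay on the shark until the timer fires. A trailing logger creates drag whenever the shark swims. That force passes through the harness to thin wires, which press on the tissue around them. The record can therefore last only as long as that tissue holds.

The obvious site is the muscle near the rear of the first dorsal fin, clear of the spine. But this muscle is thin, and wires can gradually travel through it, presumably because of the drag, freeing the harness after about six to seven months. Stronger wire would not help, since it is the tissue that yields. It follows that one wire needs something firmer to bear on, and the cartilage at the base of the first dorsal spine provides it.

1. Dissect a carcass of similar size to locate that cartilage and confirm clearance above the vertebral column. No exact depth is established.
2. Prepare two plastic plates of about 45 × 10 × 2 mm, with 3 mm silicone pads beneath them.
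3. Place one on each flank below the fin, far enough forward that the front holes lie over the spine's base. This step matters most.
4. Push a hollow needle from flank to flank through the cartilage where the spine starts, avoiding the hard spine and the vertebrae. It will resist more than muscle does.
5. Pass a second needle parallel to it through the muscle, one hole spacing behind.
6. Draw 0.8 mm stainless steel wires through and secure the plates.
7. Fit a loop of 1 mm braided nylon, long enough for the logger to clear the fin but short enough to limit entanglement.

The support for this placement is limited and comes from satellite tags on large pregnant females, for up to a year. Check your own recoveries: a logger that surfaces early with its plates and harness points to tissue pull-through.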